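Anyone preparing macrophages for flow cytometry would assume that Accutase, being famously gentle, leaves their surfaces alone. Yet I read that a long, warm digestion lowers staining for the marker CD11b, probably by cutting it, so the cells appear to carry less than they did.

Ribosome work has a similar trap. EDTA splits ribosomes into subunits by taking away magnesium, but this also loosens their RNA and frees certain proteins. A real component then looks unattached. Neither reagent stops at the job it was given.

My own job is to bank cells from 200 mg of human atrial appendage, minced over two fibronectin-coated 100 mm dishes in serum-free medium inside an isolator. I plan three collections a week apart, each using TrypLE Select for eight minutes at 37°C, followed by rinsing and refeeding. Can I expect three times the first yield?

TrypLE is my Accutase or EDTA, and the fibronectin lies as open to attack as CD11b. But those losses affect the collected sample, while mine would affect the dish that must grow the next one. I could get little beyond the first yield and discard good tissue as worn out. No dependable figure exists for the shortfall.

Even a short TrypLE harvest can spoil adhesion in these serum-free cultures, probably by stripping the coating, so new cells clump or retreat into the explants. Rinsing won't mend that, and I shouldn't count on their own matrix. After each collection that I mean to follow with another, I'll wash out the enzyme and add 5 mL of 10 µg/mL fibronectin in saline per dish, leaving it 30 minutes at 37°C before feeding.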